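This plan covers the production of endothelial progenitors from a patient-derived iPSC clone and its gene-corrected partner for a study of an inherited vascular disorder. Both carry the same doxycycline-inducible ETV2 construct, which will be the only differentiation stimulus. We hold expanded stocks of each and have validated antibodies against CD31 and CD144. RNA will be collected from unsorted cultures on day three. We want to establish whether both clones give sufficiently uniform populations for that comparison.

The double-positive fraction after ETV2 induction depends heavily on the medium in which the cells convert. Crowded cultures in plain DMEM/F12 generally exceed 95%, whereas mTeSR leaves a sizable minority unconverted and Advanced DMEM/F12 leaves a majority. Borrowing a standard mesoderm medium could therefore make our RNA comparison reflect cell mixture more than genotype. Added insulin depresses purity, and Advanced DMEM/F12 already contains it, although insulin does not account for every difference among media.

First, both clones will be dissociated and plated on Matrigel in mTeSR containing 10 µM Y-27632. Each will be tried at 1, 2 and 3 million cells per well of a six-well plate, in three independent runs.

Second, after one day, near confluence will be documented and the maintenance medium washed away. Wells will receive plain DMEM/F12 plus 1 µg/mL doxycycline, with fresh medium 24 and 48 hours later. No serum, growth factors, ITS or standard B-27 will be added, even if cells are being lost, because a falling count is normal under these conditions.

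Third, at 72 hours, wells will be inspected for continuous cobblestone morphology and lifted with Accutase. One portion will be counted and stained for CD31 and CD144, and the remainder will be saved for RNA.

Fourth, each run will be reported with its purity and its yield, defined as viable cells harvested × double-positive fraction ÷ cells seeded. Yield will determine how many wells the main experiment requires.

Finally, acceptance limits will be fixed from these runs, since the conditions have been established in too few lines to assume that ours will match. If either clone shows low purity or colony-like clumps, we will review the medium label and the starting photographs before considering a disease effect. High marker purity will not be taken as evidence of maturity or normal function.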